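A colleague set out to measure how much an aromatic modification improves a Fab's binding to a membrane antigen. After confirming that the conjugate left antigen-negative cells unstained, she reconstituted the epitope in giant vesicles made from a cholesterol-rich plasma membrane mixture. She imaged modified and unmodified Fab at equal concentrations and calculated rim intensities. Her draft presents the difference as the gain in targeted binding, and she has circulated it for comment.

The difference may include binding to lipid alone. Cholesterol helps aromatic conjugates stick to uncoated vesicles, even when cells, probably protected by their glycocalyx, remain unstained. She should prepare epitope-free vesicles with 0 to 5 mol% DSPE-PEG2000 as a replacement coat and identify the minimum that makes the conjugate as dim as unmodified Fab at working concentration. About 3 mol% is a reasonable expectation, though supporting evidence is limited. She should then repeat her comparison at that level, claiming a gain only if removing or mutating the epitope abolishes the signal.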